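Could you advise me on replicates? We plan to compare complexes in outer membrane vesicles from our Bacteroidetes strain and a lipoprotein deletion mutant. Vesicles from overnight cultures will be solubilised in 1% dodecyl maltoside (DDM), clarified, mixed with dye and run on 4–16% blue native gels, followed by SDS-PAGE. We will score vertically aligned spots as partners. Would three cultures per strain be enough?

The number depends on what each gel can show, so consider what goes into the well. You are dissolving a whole structure and removing only what pellets. Whenever that is the sole cleanup, the bulk material dissolves along with the molecules of interest and can interfere with their separation. Every replicate inherits the same interference.

Your vesicles bring a lot of lipid, which is the suspected reason that these extracts can smear even after clarification. Streaks cannot be aligned with confidence, so you would undercount partners in both strains and might conclude that the deletion changes nothing, however many cultures you grew.

Three cultures is a reasonable start, but first spend one preparation on testing a wash, which can reveal complexes that direct loading misses. Keep everything cold and set aside some untreated extract. Add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract, then concentrate back to 200 µl on a 100 kDa regenerated cellulose ultrafilter, starting at about 3,000 × g. Wash a portion again with 0.1% DDM. Remeasure the protein, and add Coomassie G-250 to a quarter of the detergent concentration just before loading.

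The evidence is qualitative and comes from one species, so compare equal amounts of untreated, once-washed and twice-washed protein. Use the least washing that gives compact, aligned spots for all six cultures.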